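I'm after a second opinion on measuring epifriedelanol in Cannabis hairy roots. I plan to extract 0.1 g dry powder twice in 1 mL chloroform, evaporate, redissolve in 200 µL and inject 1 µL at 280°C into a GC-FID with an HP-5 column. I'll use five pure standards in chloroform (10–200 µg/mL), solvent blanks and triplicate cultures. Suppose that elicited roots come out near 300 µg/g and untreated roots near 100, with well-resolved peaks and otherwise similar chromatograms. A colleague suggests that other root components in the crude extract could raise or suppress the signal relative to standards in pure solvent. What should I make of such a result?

Take it as a real, roughly threefold increase in epifriedelanol content. Your extracts work out at about 150 and 50 µg/mL, both comfortably within the calibration range.

The suppression your colleague has in mind is mainly a problem of electrospray mass spectrometry. A flame ionisation detector responds approximately to the amount of carbon burned, and is little affected by other components when the peak is resolved. Crude extracts can alter transfer through a hot inlet, for example by masking active sites that would otherwise retain a triterpene alcohol. That matters most at trace levels, however, and you are injecting roughly 50–150 ng before any split, so I would expect only a modest bias in the absolute amounts.

To create your result, the matrix would have to make the response three times greater in one root extract than in the other. With the same tissue, preparation and similar chromatograms, any bias should be largely shared and cancel in the ratio. Report approximately 300 versus 100 µg/g by external calibration, with the variation among your triplicate cultures.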